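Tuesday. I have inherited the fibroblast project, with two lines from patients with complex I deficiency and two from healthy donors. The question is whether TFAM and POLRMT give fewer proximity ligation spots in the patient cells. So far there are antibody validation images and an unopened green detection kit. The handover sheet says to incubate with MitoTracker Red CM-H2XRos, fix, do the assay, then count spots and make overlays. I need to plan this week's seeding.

The sheet has me counting cells that contain MitoTracker, and that dye can cost me spots. Would all four lines lose the same share? I can't assume so. The patient cells may have lower membrane potential and take up less, which could hide a real deficit.

So I'll seed parallel coverslips for every line in every repeat. The counting ones, including controls without primaries, get no dye. The localization ones get 500 nM for 30 minutes alive. Both go through fixation and PLA together.

My counts will be spots divided by nuclei, from whole-cell projections of the undyed coverslips, at one threshold set on the controls. The dyed ones supply single-plane overlays.

Fewer spots might also just mean fewer mitochondria. Given the potential problem, I'll measure area by TOMM20 immunofluorescence on extra coverslips. If it differs, I'll add mean spots per cell divided by mean area per cell.

There is little evidence on how big the dye effect is. Identically acquired stacks from dyed and undyed cells of each line would tell me.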